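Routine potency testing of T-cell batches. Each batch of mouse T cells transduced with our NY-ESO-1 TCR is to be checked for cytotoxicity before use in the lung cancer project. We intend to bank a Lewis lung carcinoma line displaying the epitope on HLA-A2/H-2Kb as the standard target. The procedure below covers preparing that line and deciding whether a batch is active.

1. Avoid starting from a single-chain trimer with mouse β2m and Y84A or a disulfide trap. On B16, these NY-ESO-1 hybrid constructs fail to stimulate T cells that kill pulsed targets, making active cells seem useless.
2. Encode, in order, the human β2m leader, epitope, glycine-serine linker (15 residues, no cysteine), mature human β2m, glycine-serine linker (20 residues) and membrane-anchored hybrid. Preserve Y84 and introduce H74L, by mature numbering. This combination is recognized on B16 and MC38, but needs confirming on Lewis lung cells.
3. Verify surface expression with anti-human β2m, and prepare a matched irrelevant-epitope line to measure nonspecific lysis.
4. Test one batch on both trimer cells and peptide-pulsed cells carrying the untethered hybrid, after treating both with IFN-γ. Try the B16 conditions of 10 µM NY-ESO-1 C9A peptide and two T cells per target. Specific lysis of pulsed cells alone points to a construct fault.
5. Bank the line once it is specifically killed, and repeat step 4 before rejecting any batch.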